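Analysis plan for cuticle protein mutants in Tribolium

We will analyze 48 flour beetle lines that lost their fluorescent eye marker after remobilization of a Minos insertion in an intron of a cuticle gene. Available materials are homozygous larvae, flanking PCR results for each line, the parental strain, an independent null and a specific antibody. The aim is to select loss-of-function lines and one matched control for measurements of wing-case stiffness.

A normal-sized excision product does not show that a gene still makes protein, since small or remote intronic lesions can escape PCR sizing while every exon remains intact. Evidence is limited to one Drosophila allele, so we will check our beetles directly. All 48 lines will be immunostained with positive and null controls before any is excluded. Reproducibly reduced lines will be crossed to the independent null. Those failing to complement will be sequenced throughout the locus, including introns, against the parental strain. The matched control must show normal staining and phenotype.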